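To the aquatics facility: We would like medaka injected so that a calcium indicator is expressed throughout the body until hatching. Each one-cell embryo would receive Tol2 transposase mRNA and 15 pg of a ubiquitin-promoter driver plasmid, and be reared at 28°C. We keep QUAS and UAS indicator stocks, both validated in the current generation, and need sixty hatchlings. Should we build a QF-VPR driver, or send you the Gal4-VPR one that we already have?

Silencing of the responder is the usual concern with such requests, but your current validation covers that. I would think more about asking every tissue to make a strong foreign activator for the whole of development. A protein that animals tolerate briefly, or in a few cells, can harm them when it is widespread and persistent, and two proteins that do a job equally well can differ greatly in that harm.

Your promoter supplies the breadth, and Tol2 integration supplies the persistence. If the driver is toxic, you will lose the embryos that express it best, and the remaining hatchlings will probably be too dim or patchy to image.

In zebrafish, the choice matters a great deal. Delivered this way, 15 pg of Gal4-VPR plasmid kills essentially all embryos by day five, while most tolerate QF-VPR. Since VPR is common to both, Gal4's DNA-binding domain is implicated, though the mechanism is unknown. For medaka this is only a suspicion, but it justifies building the QF-VPR driver and checking before we take the full order.

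Please send both plasmids. We will try each at 1, 3, 7.5 and 15 pg with 25 pg of transposase mRNA, using about 100 embryos per condition over at least three clutches, and score deformity, death and fluorescence through hatching. Send frameshifted versions too, because if those and transposase alone are harmless, any losses can be assigned to the driver protein. We will size the order from the fraction that hatch healthy and bright. If that is near zero for a driver, we will ask you to replace it or restrict its expression instead of booking more injections.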